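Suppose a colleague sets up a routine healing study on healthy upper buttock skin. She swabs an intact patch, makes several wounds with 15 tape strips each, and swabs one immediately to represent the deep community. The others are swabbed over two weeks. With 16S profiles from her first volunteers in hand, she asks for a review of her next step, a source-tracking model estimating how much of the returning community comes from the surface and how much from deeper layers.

Her deep source was sampled at wound depth. Stripping removes the outer layers that supply most of a swab's bacterial DNA, and about 15 strips at this site can leave none detectable by 16S qPCR. Sequencing may still return reads from contaminants, which the model would treat as a deep community.

The threshold rests on thin data and differs between labs, so she should first run qPCR on those extracts and any blanks. She should then swab separate patches after 0, 5, 10, 15 and 30 strips in three to five volunteers, including swab, tape and extraction blanks.

If 10 reliably exceeds the blanks and 15 does not, a workable design for the remaining volunteers takes baselines at 0, 5 and 10 strips and makes wounds with 15, each on its own patch. Otherwise, she should first try the deepest reliable level as the baseline and adjust wound depth accordingly. Each person's follow-ups need that person's own references.

Wherever an existing wound swab is indistinguishable from blanks, she should omit the deep-source estimate and report only resemblance to the surface.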